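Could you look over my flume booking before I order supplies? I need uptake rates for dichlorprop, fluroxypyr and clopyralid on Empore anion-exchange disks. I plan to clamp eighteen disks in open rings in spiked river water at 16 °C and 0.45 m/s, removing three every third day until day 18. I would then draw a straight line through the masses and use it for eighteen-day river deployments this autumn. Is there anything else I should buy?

A line through all eighteen days would probably understate initial uptake and would depend on disks you might barely be able to process. At that flow, bare disks can start losing their structure around day seven. Evidence for that timing is limited, so test spares before taking them beyond screening exposures of one to four days.

1. Buy 0.2 µm polyethersulfone membranes, soak them overnight in methanol, rinse them and cover every flume and field disk.
2. Check recovery from spiked, dried disks using 10 mL of 9:1 ethyl acetate/acetic acid. Clopyralid may elute poorly.
3. Add retrievals on days 1, 2 and 4. Change the water before 10% is cleared, analysing it on both sides of each change.
4. Fit M(t) = M∞(1 − exp(−kt)) per compound. Regress mass on time through ln(2)/k, then divide the slope by the average water concentration to obtain Rs.
5. Let the shortest half-time set your autumn deployments. It may be only six days, even with membranes. Stay longer only if later points scarcely move the slope, and report concentrations as M/(Rs × t).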